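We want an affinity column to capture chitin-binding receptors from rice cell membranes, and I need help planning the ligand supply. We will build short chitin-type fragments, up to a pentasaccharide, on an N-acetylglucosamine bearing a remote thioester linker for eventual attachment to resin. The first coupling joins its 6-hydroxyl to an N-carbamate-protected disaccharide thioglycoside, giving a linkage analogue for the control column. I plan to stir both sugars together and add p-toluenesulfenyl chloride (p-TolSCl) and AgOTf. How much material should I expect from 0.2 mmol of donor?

An isolated glycosylation yield comes from two events in succession. The promoter turns the thioglycoside into a reactive donor, and the acceptor's hydroxyl then captures it. In your plan, the acceptor is already in the flask when the promoter arrives, and with these partners that order gives little product. NIS/TfOH does no better. Attack of the promoter on the thioester is one possible explanation, though it is unproven.

Keep your reagents, but activate the donor before it meets the acceptor.

1. Stir 0.2 mmol of donor with 100 mg of freshly activated 4 Å sieves in 2 mL of dry dichloromethane. Allow 30 minutes at room temperature, then cool to −78 °C.
2. Deliver 0.6 mmol of AgOTf in 0.5 mL of 1:1 ether/dichloromethane straight into the liquid, avoiding the wall, and stir for five minutes.
3. Inject 0.2 mmol of p-TolSCl from a microsyringe. The yellow color should disappear in seconds.
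4. Follow the donor by TLC until none remains, which usually takes under ten minutes. This wait matters most, so keep the acceptor in its own vial throughout.
5. Run 0.18 mmol of acceptor in 0.5 mL of dichloromethane slowly down the wall.
6. Let the mixture reach −20 °C over an hour. Once the acceptor has gone, add 100 µL of diisopropylethylamine, filter through Celite, and purify.

Expect about 70%, or roughly 0.13 mmol of protected trisaccharide. The same order of addition also works for extending the chain to pentasaccharides on this linker, so use it for those couplings too. Work backward from the amount of ligand your resin needs, allow for losses in extension, deprotection and attachment, and schedule enough runs of this procedure to cover it.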